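"The mutant can't bind RNA and the virus matures badly, so maturation needs RNA binding." This reading of HIV integrase mutants goes too far, because the same residues also bind the host protein INI1. Functions that share a physical part can vanish together, while the experimenter blames only the one in mind.

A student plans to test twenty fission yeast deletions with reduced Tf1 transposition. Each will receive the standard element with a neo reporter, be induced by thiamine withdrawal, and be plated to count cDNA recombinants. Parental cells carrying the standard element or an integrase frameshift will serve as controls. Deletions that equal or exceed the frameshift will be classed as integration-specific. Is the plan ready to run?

Ask whether the control loses more than its label says, since any further loss will be mistaken for the intended one.

| Part | HIV | Tf1 |
|---|---|---|
| Alteration | Surface substitutions | Frameshift |
| Intended loss | RNA binding | Integration |
| Additional loss | INI1 binding | Integrase's noncatalytic support of recombination |
| What is overstated | Evidence for RNA's role | The drop caused by blocking integration |

That support is a particular fact about Tf1, which analogy alone couldn't supply. Deletions that retain integrase benefit from it, so some with earlier defects would be misclassified.

The plan needs a control that keeps the protein. Although no tested substitution separates the two HIV interactions, active-site changes do separate the Tf1 functions. The student should build several, confirm stable protein and absent integration, and assay them with the same reporter. Expect about 67% of wild type, compared with 45% for the frameshift. The cutoff belongs just beneath the measured catalytic mean, and a deletion that merely equals the frameshift fails.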